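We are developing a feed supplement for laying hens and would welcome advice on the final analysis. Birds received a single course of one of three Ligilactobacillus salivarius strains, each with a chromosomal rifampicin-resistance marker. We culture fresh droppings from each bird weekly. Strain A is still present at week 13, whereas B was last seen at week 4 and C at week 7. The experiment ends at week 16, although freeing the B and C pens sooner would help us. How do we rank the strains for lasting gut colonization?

Keep those pens occupied, because you need to look inside the B and C birds before ranking anything. Droppings tell you what a hen sheds. A strain can go undetected there for two or three months and still occupy part of the gut, so a ranking based on disappearance dates could discard a good colonizer.

1. Hold all three groups to week 16, and collect a fresh dropping from each hen just before necropsy.
2. From every bird, collect the contents of the upper small intestine, ileum, ceca and colon separately. Tie off the segments and change instruments to prevent carryover. Pooling would hide a strain's restriction to one region.
3. Weigh each sample, homogenize it in a known volume, dilute it serially and plate it on the selective agar used for droppings.
4. Calculate CFU/g as colonies × dilution factor × suspension volume ÷ (plated volume × sample mass). Repeat with one colony to find each sample's limit. A nearly empty segment has a high limit, so its blank plate says little.
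5. For each segment, report loads and the proportion of positive hens. Kruskal–Wallis followed by Dunn's test suits small groups, although penmates are not fully independent and a nonsignificant result does not show that strains are equal.
6. Rank shedding duration, internal load and regional distribution separately, as the orders may differ.
7. Match each hen's last dropping to her segment counts. Where they disagree, confirm the colonies by strain-specific PCR. Record verified internal positives with negative droppings as carriage without detectable shedding. For wholly negative birds, write that the strain was undetected at the stated sites and limits.

The evidence behind this precaution is thin and comes from mice, so step 7 is how you learn whether it matters in hens. If you can obtain only droppings, rank shedding duration and leave final carriage of B and C undetermined.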